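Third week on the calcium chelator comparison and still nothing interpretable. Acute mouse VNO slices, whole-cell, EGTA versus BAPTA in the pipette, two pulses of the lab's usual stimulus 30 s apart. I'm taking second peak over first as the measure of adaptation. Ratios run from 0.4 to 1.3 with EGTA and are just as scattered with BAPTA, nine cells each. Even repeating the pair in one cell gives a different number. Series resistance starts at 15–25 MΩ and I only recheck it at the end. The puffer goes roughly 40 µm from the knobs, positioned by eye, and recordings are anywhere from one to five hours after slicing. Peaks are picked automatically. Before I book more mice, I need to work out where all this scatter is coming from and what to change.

My best bet is that you're dividing one small, noisy peak by another. Diluted urine, if that's your stimulus, often evokes only a few picoamps in these neurons, and a 1 pA error on two 4 pA peaks can produce your whole range. Scatter within one cell also argues against slice age as the main cause.

I'd check these in order, starting with the data you have.

1. Test the measurement. Run the peak picker on stimulus-free stretches, and plot each ratio against its first peak. Sizeable blank peaks, or ratios that fan out as responses shrink, implicate noise. Filter at about 20 Hz, measure charge in fixed windows with a local baseline, and average repeats before dividing. Require first responses of at least five times the blank standard deviation.

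2. Check delivery. Puff dye in pairs 30 s apart and compare the fluorescence at the knobs. If it varies, look for leakage, backfilling or a clogged tip. Set the position with a screen marker and point the puffer downstream.

3. Look for incomplete recovery or rundown. A first peak that shrinks across pairs suggests one or the other. Leave two to three minutes between pairs, and start at a fixed time, around five minutes after break-in, so the chelator has reached the knob.

4. Log access with a test pulse every sweep, rejecting changes above 20%. The voltage error is negligible for currents of a few picoamps, but poor access slows chelator loading. Interleave the two internals to balance slice age.

Then use one or two mice for a pilot with EGTA alone, at intervals of 5, 10, 30 and 60 s. Adaptation may have largely recovered by 30 s, leaving BAPTA little to change. Book the rest once a shorter interval gives reproducible depression.

If your peaks are only a few picoamps and apical V1R neurons suit your question, run that pilot with 10 nM 17β-estradiol 3,17-disulfate (E1050). It can evoke several hundred picoamps at −70 mV, enough to lift both peaks clear of the noise. That size isn't well established, and responders are about one in ten at best, so check both before committing. Start with 5 s pulses and let the current decay between them.

If the currents remain too small, use current clamp and compare evoked spike counts from a common starting potential. You keep the pipette chelators, but include paired current injections, since buffering also alters excitability.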